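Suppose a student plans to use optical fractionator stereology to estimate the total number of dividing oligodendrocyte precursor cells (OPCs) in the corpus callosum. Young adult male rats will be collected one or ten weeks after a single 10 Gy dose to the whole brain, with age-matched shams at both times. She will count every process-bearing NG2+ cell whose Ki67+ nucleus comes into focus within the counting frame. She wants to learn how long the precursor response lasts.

**Does unbiased sampling guarantee a correct OPC total?**

No. It estimates whatever meets the counting rule. In these rats, dividing microglia can stain for NG2, and most retain their processes. Dividing microglia climb about eightfold at one week and largely settle by ten, so part of an apparent OPC peak and decline could belong to them.

**What should she measure before starting?**

She should stain a few brains from every group for Ki67, NG2 and Iba1, with single-stain and NG2-primary omission controls. In confocal planes 0.5 µm apart, she should find c, the proportion of NG2+/Ki67+ cells with Iba1+ cytoplasm encircling the nucleus. At each time, multiplying the pooled fold change by (1 − c_irradiated)/(1 − c_sham) corrects it.

**How does the result set her counting rule?**

If c is negligible throughout, her rule stands. If it is appreciable but equal between groups, the totals are too high while their ratio holds. If it is higher after irradiation, the ratio is inflated as well. In either of those last two cases, she should first try rejecting Iba1+ cells, test the split with PDGFRα on extra sections, and estimate each dividing population separately.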